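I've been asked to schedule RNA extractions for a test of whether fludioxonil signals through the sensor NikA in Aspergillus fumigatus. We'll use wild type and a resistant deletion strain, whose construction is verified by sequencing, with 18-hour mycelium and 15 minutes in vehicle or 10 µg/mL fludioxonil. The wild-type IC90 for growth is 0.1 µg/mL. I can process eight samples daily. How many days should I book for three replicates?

The obvious worry is leftover NikA in the mutant, but the verified deletion disposes of that.

What bothers me is that we remove one entry point and measure only the far end of the pathway. Any other entry could keep the signal alive and make the missing one seem minor. I remember that a fragment of the protein Alix still captures its partner after losing one contact, because a second contact holds.

Our transcripts are like that capture test, and our dose, a hundred times the IC90, brings in a second input. I'd finish in two days, find induction in the mutant, and undersell NikA.

Resistance doesn't guarantee silence. In these cultures the response needs NikA at one and ten times the IC90, but partly bypasses it at a hundred, by an unknown mechanism. So I'll book three days, each holding one complete replicate: both strains with vehicle and 0.1, 1 and 10 µg/mL. I'll judge dependence at the lowest doses that clearly induce wild type, comparing each strain with its own vehicle.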